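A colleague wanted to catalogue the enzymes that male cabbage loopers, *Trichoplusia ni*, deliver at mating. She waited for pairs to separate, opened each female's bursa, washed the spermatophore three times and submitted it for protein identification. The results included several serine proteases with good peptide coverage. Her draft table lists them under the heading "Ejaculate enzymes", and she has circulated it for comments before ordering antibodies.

The heading claims more than the samples show. Each spermatophore took shape in bursal secretions, and three washes cannot guarantee their removal. Nor would finding a protease in virgin females rule out a male source, as both sexes might make it.

There may be a cleaner sample. Beet armyworm males (*Spodoptera exigua*) go on to build a whole spermatophore externally when copulation is broken off at five minutes. Cleavage still happens in it, which points to a male protease, although that evidence covers only one protein.

She should first see whether looper males also carry on. She can pair a few virgins in darkness, part them gently five minutes after they join, and watch each male in a clean vial. If the product stops growing and matches a natural spermatophore in bulb, neck and contents, she should snap-freeze it at once and extract with protease inhibitors for identification. Natural spermatophores and virgin tracts of both sexes belong in the same run, because even brief contact may leave female traces. If the males do not continue, immediate dissection remains her best option, with the heading changed to "Spermatophore-associated enzymes".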